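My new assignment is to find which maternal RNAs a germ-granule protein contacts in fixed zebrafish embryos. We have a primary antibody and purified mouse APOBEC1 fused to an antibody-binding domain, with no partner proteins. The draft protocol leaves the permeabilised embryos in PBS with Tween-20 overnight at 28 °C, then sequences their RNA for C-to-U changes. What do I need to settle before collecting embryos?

The overnight incubation needs the most thought. A purified rat APOBEC1 fusion without cofactors can lose all Sanger-detectable editing at 75 mM NaCl or 25 °C. Mine is a mouse enzyme, and even the rat results differ among labs, so this is a risk to test. An empty result in PBS could leave me blaming a perfectly good antibody.

Fixed embryos have no need of their rearing temperature. I will bind for an hour on ice, wash six times in cold PBS with Tween-20, and rinse twice in cold editing buffer. That will be 20 mM Tris pH 7.5, 20 mM NaCl, 5 mM DTT and 0.2 U/µL RNase inhibitor, in which they will spend 16 hours at 37 °C. I won't assume that the cold steps are free of editing.

Alongside, I will Sanger-sequence duplicate overnight tube reactions at 20, 75 and 150 mM NaCl at 37 °C, plus 20 mM at 25 °C and an enzyme-free control. If all fail, I will examine the protein, RNA and primers. Unless another condition proves workable, the embryos go into warm, low-salt buffer.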